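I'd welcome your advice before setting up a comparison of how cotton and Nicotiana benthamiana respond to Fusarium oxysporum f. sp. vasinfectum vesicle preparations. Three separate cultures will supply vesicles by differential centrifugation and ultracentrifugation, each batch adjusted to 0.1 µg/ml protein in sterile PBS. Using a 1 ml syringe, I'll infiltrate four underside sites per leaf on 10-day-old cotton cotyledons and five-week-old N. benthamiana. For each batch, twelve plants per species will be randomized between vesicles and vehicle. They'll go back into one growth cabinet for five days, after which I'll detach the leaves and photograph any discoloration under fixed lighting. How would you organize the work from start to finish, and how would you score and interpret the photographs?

I'd work backwards from infiltration day, sowing N. benthamiana 25 days before the cotton. Each batch needs six vesicle and six vehicle plants per species, making 72 altogether. Code the tubes, infiltrate equal volumes into comparable leaves, outline the wet patches and intermingle treatments in the cabinet. On day five, photograph with a ruler and colour card.

Could infiltration itself discolour the leaves? The water-soaking should clear within hours, and gently delivered PBS usually leaves little beyond a nozzle mark. To mimic a vesicle effect, injury would have to be worse in the vesicle group, yet your randomized controls get the same salt, flooding and handling. That comparison already accounts for it.

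For scoring, I'd have someone blind to treatment measure the percentage of each outlined patch that is discoloured, recording yellowing and browning separately. The four sites share a leaf, so average down to one value per plant. Then calculate vesicle minus vehicle for each species and batch, remembering that you have three independent preparations. The treatment-by-species interaction, allowing for batch, tests whether the responses differ.

Discoloration consistently above vehicle means the preparation provokes a response in that tissue, while no excess means no visible effect at this dose by day five. A consistently larger excess in cotton cotyledons or N. benthamiana leaves identifies the more responsive tissue. I'd go ahead as planned.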